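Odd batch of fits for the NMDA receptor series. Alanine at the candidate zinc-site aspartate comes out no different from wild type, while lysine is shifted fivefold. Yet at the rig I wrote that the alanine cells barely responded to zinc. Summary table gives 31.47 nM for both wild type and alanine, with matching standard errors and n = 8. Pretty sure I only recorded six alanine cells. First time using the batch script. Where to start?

Start with which files the script read for alanine. Identical values and errors, with n = 8 when you remember six cells, almost certainly mean that the wild-type data or result ended up in the alanine row.

1. Print the filenames going into each fit and compare them with your rig notes. If alanine lists the wild-type files, correct the path, filename pattern or sample sheet.
2. If the files are right, run alanine alone in a fresh session. A nearly flat curve may have failed to fit, leaving the previous result in place. Reset the variables for each construct and make failures report an error.
3. If that run looks right, check the summary step for a copied row or indexing mistake.

Then plot one alanine cell by hand beside wild type. If it barely responds, as your notes say, report the inhibition at the highest zinc concentration and give the IC50 as greater than that concentration. Check the lysine file list too before trusting its fivefold shift.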